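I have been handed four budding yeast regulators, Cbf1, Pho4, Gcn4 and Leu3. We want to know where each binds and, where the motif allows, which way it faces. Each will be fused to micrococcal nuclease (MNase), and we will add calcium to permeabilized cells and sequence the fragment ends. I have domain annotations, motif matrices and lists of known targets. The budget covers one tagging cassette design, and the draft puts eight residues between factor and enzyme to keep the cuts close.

My first concern is whether the enzyme can get to the DNA at all. A folded domain could hold the tagged end too far away for eight residues to bridge, leaving me with no cuts. A floppy tail would probably set the reach itself, so a short linker would gain me nothing. I'll change the draft.

1. I'll use about 33 mostly hydrophilic residues: eight from the vector, then 3×FLAG and a few joining residues. The epitope provides most of that length, so it belongs between factor and MNase.

2. To get direction, I'll tag whichever terminus the domains place nearest the bound DNA. If a tail or another domain intervenes, both flanks may be cut, and I'll consider the opposite end.

3. Any short version gets tested beside the long one, factor by factor. An expressed fusion that doesn't cut needs more linker before I doubt its binding.

4. I'll call sites from a sample stopped about 30 seconds after calcium, reading direction only at strong motifs (p < 0.001), since weak ones can lack asymmetry. If I also collect 20 minutes, its poor-motif peaks need independent validation. They might be stray cuts in open chromatin near real sites, which free MNase wouldn't rule out. I'll put random positions through the same motif search and alignment, then compare DNA shape and distance to strong sites.

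5. I'll align sites by motif strand, average fragment ends per base over 100 bp, multiply by genome size divided by mapped fragments, and subtract an identically scaled free nuclear MNase control.

6. I'll look for enrichment at known targets over random regions, roughly tenfold or more, before comparing flanks. One-sided cutting indicates orientation, while symmetry leaves it open.

The evidence for 33 residues is thin, and it doesn't separate length from composition. Reach is only the likely explanation, so paired constructs are my check.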